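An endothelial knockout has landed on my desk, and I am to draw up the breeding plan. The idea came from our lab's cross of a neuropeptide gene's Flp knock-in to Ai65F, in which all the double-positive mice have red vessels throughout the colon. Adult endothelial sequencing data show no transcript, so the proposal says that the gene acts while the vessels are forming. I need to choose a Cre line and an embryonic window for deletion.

Before choosing either, I need evidence that these vessels ever expressed the gene. Ai65F alone can give reproducible tdTomato in colonic vessels. That would explain both the red cells and the missing transcript, and we could spend a year breeding mice to delete a gene from cells that never used it. For now, background is my working explanation.

I will first section colons from Ai65F mice with no driver, keeping reporter dosage, staining and imaging the same as before. Any other organ in the proposal gets its own control. I will score vessels separately from nerves, since nerve labeling could be valid either way.

If control vessels are similarly red, our images provide no reason for this knockout. I would revive it only with direct evidence, such as in situ hybridization in embryonic gut. If they are dark, early expression becomes worth testing, and staged embryos can guide the window and the Cre line. This background is only thinly documented, so I want to see our own controls before ordering or canceling anything.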